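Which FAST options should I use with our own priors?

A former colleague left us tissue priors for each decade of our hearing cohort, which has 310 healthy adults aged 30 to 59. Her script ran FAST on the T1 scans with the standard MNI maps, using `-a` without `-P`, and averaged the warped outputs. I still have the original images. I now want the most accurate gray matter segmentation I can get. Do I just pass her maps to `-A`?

Rebuild those maps first. Leaving out `-P` did not protect them, because an MNI starting point alone can skew FAST's result, seemingly favoring white matter over gray. Part of that skew passes into each decade's average.

Segment the bias-corrected, extracted brains in native space without any priors, and check for mistakes common to many scans. Make a template per decade by matching gray matter intensities, aligning rigidly to MNI, and repeating nonlinear registration and averaging until it stabilizes. Carry the new partial volume maps into that template and average by tissue. Then register the appropriate priors to each brain and run:

`fast -a template2subject.mat -A csf gm wm -P brain`

This time you do want `-P`, since it lets the age-matched maps inform the final labels as well as the starting estimates.

The supporting evidence is modest, especially beyond age 40. Compare the rebuilt priors, her priors and no priors against held-out manual labels, using Dice overlap and signed volume error for each tissue. Without manual labels, disagreement between runs cannot tell you which is right.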